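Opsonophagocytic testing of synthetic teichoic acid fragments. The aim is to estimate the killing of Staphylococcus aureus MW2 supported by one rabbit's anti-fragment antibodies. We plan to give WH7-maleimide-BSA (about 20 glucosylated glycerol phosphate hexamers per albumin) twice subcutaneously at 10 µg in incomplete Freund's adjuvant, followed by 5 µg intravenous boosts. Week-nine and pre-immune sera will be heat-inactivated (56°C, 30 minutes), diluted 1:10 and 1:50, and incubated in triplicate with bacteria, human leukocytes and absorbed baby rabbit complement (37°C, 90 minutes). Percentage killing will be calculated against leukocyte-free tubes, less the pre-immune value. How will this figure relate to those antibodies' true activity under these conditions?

Let's start with what we count: colonies lost when leukocytes are present. Provided the leukocyte-free tubes contain the matching serum, clumping and direct serum effects appear on both sides and largely cancel.

Now suppose the rabbit made no anti-fragment antibodies. Could the rest of the immunisation give us killing? We would have antibodies to BSA and perhaps the linker, but an opsonin must bind the bacterium, and MW2 makes neither structure. Incomplete Freund's contains no mycobacteria to raise cross-reactive antibodies. Heating removes any change in the rabbit's own complement activity, and we supply the same absorbed complement throughout. We would therefore expect roughly pre-immune killing and a net figure near zero.

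Could natural anti-staphylococcal antibodies mislead us? The same rabbit's pre-immune serum accounts for those. They would have to rise substantially over nine weeks, or already kill so well that little room remained for an increase. Nothing here suggests the former, and we would see the latter directly, with 1:50 offering more headroom.

So we should get a fair estimate of the killing supported by this rabbit's anti-fragment antibodies at these dilutions, with no substantial inflation from carrier, linker or adjuvant.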